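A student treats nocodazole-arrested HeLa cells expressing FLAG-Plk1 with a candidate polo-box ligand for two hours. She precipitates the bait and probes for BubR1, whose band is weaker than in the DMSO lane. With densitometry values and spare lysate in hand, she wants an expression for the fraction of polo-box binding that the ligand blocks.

Recovery reflects both priming and domain availability. With F as treated partner/bait divided by vehicle partner/bait, F ≈ p(1 − b), where p is surviving priming and b is blockade.

For Cdk1-primed BubR1, p can drop to roughly half despite nocodazole and okadaic acid, probably because Plk1 inhibition weakens Cdk1. Therefore measure phosphorylated PBIP1/CENP-U, which Plk1 primes itself.

A compound-resistant bait has b = 0, exposing p. Hence b ≈ 1 − F(wild type)/F(resistant), an untested correction assuming equal indirect effects. Laboratories report mixed results, so confirm that F(resistant) stays near 1 and input phospho-PBIP1 persists.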